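Warm a fly to 29°C, with a heat-sensitive channel in selected "brain" neurons, and it may sleep more, then less once cooled. You would call that a rebound. But the genetic address used also reaches the nerve cord, and cells there probably cause the later dip.

Or give a mouse antibody against Ly6G to eliminate neutrophils. In allergic lungs, eosinophils display that protein too and can disappear, probably by direct depletion. Their contribution is then booked to neutrophils. Twice, two populations have answered to one name.

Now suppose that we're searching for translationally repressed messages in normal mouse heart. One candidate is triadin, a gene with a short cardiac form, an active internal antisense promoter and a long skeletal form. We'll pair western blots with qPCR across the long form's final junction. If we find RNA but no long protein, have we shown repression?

Ask what else answers to the name, because a lone identifier hands its target the properties of everything it detects. Our junction is the Ly6G, and our eosinophil is a non-coding RNA. That antisense promoter also transcribes in the sense direction, and an unannotated first exon gets spliced onto triadin's remaining exons. We could be claiming repression of something that never encoded the protein.

So no, we haven't. Set the forward primer in a host exon upstream of the internal promoter, with the reverse in an exon beyond it. Only RNA transcribed through the promoter gives that spliced product. Then confirm a full-length message by long reads before studying its translation.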